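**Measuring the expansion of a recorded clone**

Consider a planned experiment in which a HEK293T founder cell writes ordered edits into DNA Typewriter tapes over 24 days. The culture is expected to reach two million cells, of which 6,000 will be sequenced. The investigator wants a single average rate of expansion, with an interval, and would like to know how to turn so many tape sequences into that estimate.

Six thousand cells is more than a full Bayesian tree analysis can be relied on to handle. That invites a shortcut, in which a UPGMA topology is frozen and only its dates are fitted with SciPhy. For HEK293T Typewriter recordings, this shortcut inflates constant-rate growth more than twofold.

Instead, draw about 1,000 cells at random and infer their topology and times jointly with SciPhy in BEAST 2, which takes roughly a fortnight. Specify tape-specific editing rates, unequal insertion probabilities and an origin of 24 days. Treat the sampling fraction as unknown, because imposing the counted ratio lowers growth enough to imply about a tenth of the real population.

Where a fortnight is too costly, construct UPGMA from order-aware distances, multiply its branches by 24/(root height) and fit a birth-death-sampling model without moving the nodes. This gives slightly higher growth and unreliable node dates.

Finally, obtain r as birth minus death rate. Two million cells requires about 0.60 per day. Report the estimate once exp(24r) is consistent with the count and ln(2)/r with the line's known doubling time.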